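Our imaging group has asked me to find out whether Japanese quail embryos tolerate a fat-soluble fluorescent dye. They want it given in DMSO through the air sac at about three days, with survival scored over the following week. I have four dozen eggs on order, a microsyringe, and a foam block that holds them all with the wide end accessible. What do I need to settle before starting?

The foam block tempts me to inject everything in one sweep. However, that would leave dosed eggs upright, and in early chicken embryos even several minutes of this reportedly increases deaths. The suspected cause is the embryo floating up against the solvent. Quail eggs have the same basic layout, so I could end up rejecting a perfectly good dye.

What I really need is a second holder with grooves for eggs lying sideways, placed next to warm wax. I'll label in advance and alternate dye with solvent controls. Each egg gets cleaned, opened, dosed without piercing the inner membrane, sealed and set in a groove within seconds of dosing. Until then, I leave the others alone. They will remain horizontal in the incubator, with no standing time for absorption.

The chicken advice is anecdotal and may not transfer to quail. Nor should I copy the chicken volume of 20 µl into eggs a fifth the size. I'll try 4 µl of DMSO against uninjected eggs first. Finally, I'll look for dye in the tissues, because survival means little if none arrived.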